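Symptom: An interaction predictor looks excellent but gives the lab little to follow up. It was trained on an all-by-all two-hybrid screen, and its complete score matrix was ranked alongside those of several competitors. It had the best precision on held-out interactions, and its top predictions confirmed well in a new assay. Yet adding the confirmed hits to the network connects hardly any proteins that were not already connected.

Likely cause: The top list is full of proteins paired with themselves. Such pairs can be positive tens of times more often than others, so guessing the diagonal earns high precision. Retesting cannot correct this, because homodimers really bind.

Check: Count self-pairs in each model's top predictions, held-out hits and confirmations. Counting distinct proteins will not reveal the problem, since every self-pair brings another protein. With N proteins, S self-interactions and E other interactions, compare S/N with E/[N(N−1)/2] to estimate the advantage.

Fix:
1. Remove self-pairs and training pairs from all candidate lists, and self-interactions from the held-out positives.
2. Take a new top K, and recompute precision and precision-recall area.
3. Compare these with a ranking by the product of the two proteins' training degrees, to detect reliance on hubs.
4. Assess the diagonal separately against random and degree-ranked self-pairs.
5. Test the reranked list alongside positive and random reference pairs.

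Credit the model with better partner finding only if its lead survives. If every list held few self-pairs, expect little change and look for another cause.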